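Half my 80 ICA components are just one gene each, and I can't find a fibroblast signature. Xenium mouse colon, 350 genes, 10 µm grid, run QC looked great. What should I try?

My best bet is that your bins are too small. A 10 µm bin often holds only tens of transcripts, probably too few for a cell type's genes to vary together, so ICA isolates individual genes. Try 40 µm first. Larger bins blur the thin lamina propria into the crypts, but ICA can still separate cell types that share a bin. Keep your 80 components, since you can merge extras, while too few leave signals combined.

The best width for colon is uncertain, so compare 10, 20, 30, 40 and 60 µm. For each component, count genes with loadings at least 3 standard deviations from its mean loading. Choose a width safely above where solo components multiply that still resolves the layers you need. Check that components recur across five or so seeds, though solo ones can be stable too.

If single genes still dominate, look at preprocessing. Scaling every gene to unit variance inflates rare ones, while raw counts let abundant ones take over, so the abundance of your solo genes tells you which problem you have. Keep gene transcripts with QV of at least 20, drop bins below roughly 20 counts, normalise by total counts and take the square root, then centre without scaling. A few solo components may be real, such as Chga from enteroendocrine cells.

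Before rerunning, check which fibroblast markers are on your panel and plot their raw transcripts, as this is the quickest test of whether the signature is recoverable. Good candidates are Pdgfra, Col1a1, Col1a2, Col3a1, Dcn and Lum, which should appear between crypts and in the submucosa. If they do, search your existing loadings for them at both extremes, because ICA signs are arbitrary. Fibroblasts may be split across several solo components or merged with smooth muscle, which Myh11 helps distinguish. If the panel has only one or two markers, or they're barely detected, tuning won't produce a signature, and you should map those genes directly.

If the markers look good but still don't form a component, epithelium and muscle are probably dominating the variance. Rerun on stromal bins alone with about 10 components, or try NMF with 15 to 25 factors, which also suits mixed bins well. The fallback is to cluster segmented cells using only nuclear transcripts, which reduces spillover from neighbouring epithelium.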